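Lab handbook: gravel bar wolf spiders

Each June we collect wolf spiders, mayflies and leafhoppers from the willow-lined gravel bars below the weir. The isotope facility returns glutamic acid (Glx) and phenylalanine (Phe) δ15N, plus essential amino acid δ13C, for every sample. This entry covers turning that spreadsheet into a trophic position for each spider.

1. Estimate each spider's algal protein fraction, f, from δ13C. Set β = 3.4f − 8.4(1 − f), because algal and plant baselines differ.
2. Calculate trophic position as 2 + (δ15N_Glx − δ15N_Phe − β − 1.89) / 7.64. Spiders apparently widen Glx−Phe by only 1.9‰ rather than 7.6‰, so the standard equation reads about 0.75 low.
3. Keep 7.64 as the divisor, because steps below the spider enrich normally.
4. Check that spiders sit roughly one level above their prey, scored with the standard equation, since evidence for 1.89 is sparse.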